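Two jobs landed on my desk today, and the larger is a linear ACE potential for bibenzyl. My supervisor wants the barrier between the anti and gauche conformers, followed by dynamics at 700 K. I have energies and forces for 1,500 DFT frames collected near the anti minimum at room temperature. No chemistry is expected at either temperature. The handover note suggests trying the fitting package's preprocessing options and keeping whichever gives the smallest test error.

That selection rule would probably pick mean-centering or a force-only fit. Both tend to win narrowly near the training frames and extrapolate worse, and my barrier is outside those frames.

It is tempting to think that an offset cannot matter without reactions. But once the one-body terms are set, everything else must be built from interactions that disappear at separation. Changing the offset therefore changes the fitted shape. Centering asks for no binding well at all, and the energy may plunge as the central bond turns. Free-atom references demand a deep well, which is plausibly why they make the energy climb away from the data.

So I need E0 for lone carbon and hydrogen, in their ground spin states and at the same level of theory. I will pin the one-body terms there and train on forces plus E − 14E0(C) − 14E0(H), uncentered and with no adjustable constant. If the package does the subtraction, it gets raw energies.

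I will judge the fit against a DFT torsion scan as well as the test set. The benefit for hot dynamics is only inferred, so I will also recompute snapshots from my 700 K run.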